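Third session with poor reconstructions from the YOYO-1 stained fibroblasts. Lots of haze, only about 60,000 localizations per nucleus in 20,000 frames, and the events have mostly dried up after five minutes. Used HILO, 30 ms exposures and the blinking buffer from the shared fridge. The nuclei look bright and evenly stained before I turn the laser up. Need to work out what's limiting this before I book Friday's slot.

My best bet is the shared buffer, since exhausted scavenger or oxidized thiol would explain events dying within five minutes. Stored with glucose and glucose oxidase, it can also turn acidic, and abrupt acidification can cause haze, few localizations and fast bleaching. Too much dye probably adds haze, and three localizations per frame could partly reflect the fitter missing events against it.

1. I'd check the old buffer's pH, then replace it, using fresh 50 mM MEA, 10% glucose, 0.5 mg/mL glucose oxidase and 40 µg/mL catalase in 50 mM Tris pH 8, with enzymes added just before sealing. If it was near pH 4, the nuclei you've already imaged may also have shrunk.
2. Bright nuclei only show that the dye binds. I'd try tenfold and hundredfold less YOYO-1, after 100 µg/mL RNase A for an hour at 37 °C. Glowing nucleoli or cytoplasm would point to leftover RNA.
3. Weak illumination could leave too many molecules on, so I'd check for roughly 1 to 3 kW/cm² at the sample and readjust the HILO angle.

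Before booking, I'd look through the old movies, because obvious unfitted blinks would mean a threshold problem. Then I'd spend half an hour comparing old and fresh buffer on sister coverslips, plus a lightly stained one in fresh buffer, plotting localizations per frame. Longer survival implicates the buffer, while better contrast with less dye implicates staining.

If events still dry up, my fallback for Friday is 0.1 to 1 nM YOYO-1 in the imaging buffer, so that new binding replaces bleached dye.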